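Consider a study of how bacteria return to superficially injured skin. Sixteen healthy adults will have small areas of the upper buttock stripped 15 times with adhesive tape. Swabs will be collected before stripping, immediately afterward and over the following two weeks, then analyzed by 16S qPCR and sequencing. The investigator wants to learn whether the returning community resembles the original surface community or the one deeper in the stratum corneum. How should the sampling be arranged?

Choose the depth of the deep baseline separately from the depth of the wound. Tape removes the outer layers, which supply most of the bacterial DNA that a swab recovers, and on healthy upper buttock about 15 strips can leave none detectable by qPCR. The fresh wound may therefore provide no usable reference. Whether deeper skin holds few bacteria or shelters them from the swab is unsettled.

1. Run a pilot, because the threshold rests on thin data and results differ between labs. In three to five volunteers, swab separate patches after 0, 5, 10, 15 and 30 strips with your own tape. Run 16S qPCR alongside swab, tape and extraction blanks.
2. If 10 strips reliably exceeds the blanks and 15 does not, use the counts below. Otherwise, first try the deepest reliable level as the baseline and adjust wound depth accordingly. A fresh wound with reliable signal can serve as an additional baseline.
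3. Mark three 2 cm² patches on one upper buttock, and strip them 0, 5 and 10 times. Ten is a workable deep baseline, though not a proven optimum.
4. Rub each patch firmly back and forth about 50 times with a buffer-soaked swab. Sample it only once, since swabbing can alter it. Expect low yields that may need pre-amplification.
5. On the opposite buttock, make one 2 cm² wound per follow-up visit with 15 strips. This leaves some stratum corneum, as glistening skin usually takes 30 to 70. Recolonization appears similar, but equivalence is not established.
6. Swab a previously unsampled wound on each of days 1, 3, 7 and 14.

People differ more than depths do, so compare every follow-up with that participant's own surface and deep baselines.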